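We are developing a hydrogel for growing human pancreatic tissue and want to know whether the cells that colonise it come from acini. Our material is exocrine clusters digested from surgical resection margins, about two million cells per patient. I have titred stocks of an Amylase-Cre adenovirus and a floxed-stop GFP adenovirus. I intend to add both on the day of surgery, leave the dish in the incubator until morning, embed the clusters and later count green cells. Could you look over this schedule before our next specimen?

Have the clusters spend that first night at 4°C. In the incubator, acinar cells quickly turn duct-like, so the amylase promoter that must drive Cre is fading while your vectors arrive. Many acinar descendants would stay dark. Chilled cells keep their identity and can still be transduced, which lets you give a long exposure with the promoter intact.

Wash the clusters twice in PBS and suspend them in cold, serum-free Advanced RPMI with antibiotics. Add 100 infectious units of each virus per cell, which is 2 × 10⁸ units of each for your specimen. Refrigerate for the whole night, since a few hours is unreliable. Next morning, wash, embed and culture at 37°C with 5% fetal bovine serum. Count GFP-positive cells per nucleus about five days later.

Plan on labelling three cells in ten at best, so a dark cell may still be acinar in origin. The evidence is limited and may not carry over to resection tissue in gel. Split your first specimen between cold and warm nights, include a reporter-only well for leakiness, and check acinar specificity early.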